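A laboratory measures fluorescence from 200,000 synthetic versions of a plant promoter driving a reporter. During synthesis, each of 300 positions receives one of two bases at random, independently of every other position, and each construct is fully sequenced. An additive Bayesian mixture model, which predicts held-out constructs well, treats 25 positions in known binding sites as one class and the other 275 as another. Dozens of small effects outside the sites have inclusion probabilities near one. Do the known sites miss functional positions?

Write centred fluorescence as y = Σ xⱼbⱼ + e, where xⱼ is the standardised base code at position j, bⱼ is its effect and e is noise. For an outside position k, it follows that

Cov(xₖ, y) = bₖ + Σ rₖⱼbⱼ,

where the sum covers the other positions and rₖⱼ is their correlation with k.

In breeding populations, linkage disequilibrium makes that sum non-zero. An inert variant can then stand in for an annotated causal one, and models such as BayesRC can leak small effects into the larger class. Interpreting the split there requires simulations on the actual genotypes.

Here, bases were assigned independently. Chance correlations are of order 1/√200,000, or about 0.002, so the sum is negligible and Cov(xₖ, y) ≈ bₖ. Outside positions cannot substitute for binding-site positions.

Read the fit in the ordinary way. Confirm that independent chains agree, then report the well-supported outside positions with their effects and credible intervals. Divide each class's mean non-zero count by its size to compare rates. The known sites do miss positions that affect expression.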